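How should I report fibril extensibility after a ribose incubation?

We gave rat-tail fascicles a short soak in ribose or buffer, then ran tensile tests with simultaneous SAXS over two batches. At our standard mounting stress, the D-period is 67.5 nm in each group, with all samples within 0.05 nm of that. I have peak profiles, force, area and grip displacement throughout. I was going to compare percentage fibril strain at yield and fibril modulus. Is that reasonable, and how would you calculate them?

Accepted answer

Yes, that is reasonable. The time to worry is when treatment moves the starting period, D₀. Strong methylglyoxal treatment, for example, can shorten it by 1–2 nm, against a native extension to yield of a little over 2 nm. Strain then mixes up beginning shorter with finishing longer, and the comparison should rest on absolute D and stiffness in MPa/nm.

Your groups both begin at 67.5 nm, with a spread that is tiny on that scale. They share a reference, so carry on with your plan.

1. For each frame, calculate fibril strain as (D − D₀)/D₀, using that fascicle's period at the mounting stress. Multiply by 100 for percentages.

2. Calculate tissue stress as force divided by area, and tissue strain as displacement divided by initial gauge length, provided the grips did not slip.

3. Draw a line parallel to the linear part of the tissue curve, offset by 0.2% strain. Its intersection with the curve defines yield. Read the fibril strain at that point.

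4. Look at the corresponding peak profiles. Beyond yield, peaks broaden and may separate into loaded and relaxing populations. If one has split, fit two Gaussians and report both components.

5. Convert tissue stress to fibril stress by dividing by the fibril area fraction, about 0.74 for rat-tail tendon. This assumes the matrix bears negligible load.

6. Smooth the curve of fibril stress against fractional fibril strain, and take its maximum slope as the modulus.

7. Compare yield strain and modulus with treatment and batch as factors, because stresses can vary considerably between batches. Give confidence intervals for the treatment differences.

Include the starting periods in your results so that readers can see the baselines agree. A difference in yield strain can then be read in the usual way, as a difference in how far the fibrils stretch.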